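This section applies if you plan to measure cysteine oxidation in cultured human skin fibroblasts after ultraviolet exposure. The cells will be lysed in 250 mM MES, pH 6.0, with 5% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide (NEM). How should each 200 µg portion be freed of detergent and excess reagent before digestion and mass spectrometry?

Most people would neutralize the lysate before bead cleanup, but that step is unnecessary. Carboxylate magnetic beads (SP3) capture albumin and mouse cell protein efficiently at pH 6.0, so treat fibroblasts likewise.

1. Keep 200 µl of lysate at pH 6.0, since neither the acidity nor NEM prevents binding.
2. Mix in 2 mg of beads and 400 µl of absolute ethanol to drive capture.
3. Separate magnetically and wash twice with 80% ethanol to remove detergent and NEM.
4. Digest in 50 mM HEPES, pH 7.7, because trypsin needs mild alkalinity.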